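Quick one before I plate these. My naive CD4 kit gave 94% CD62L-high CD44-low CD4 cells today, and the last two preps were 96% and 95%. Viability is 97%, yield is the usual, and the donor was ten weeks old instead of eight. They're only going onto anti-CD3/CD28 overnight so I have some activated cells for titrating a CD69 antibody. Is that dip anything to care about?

No, go ahead and plate them. A purity of 94% is normal for a naive kit, and a point or two can come from gate placement alone. Eight versus ten weeks makes no practical difference here, and a few extra memory cells won't affect a CD69 titration.

Do keep some cells unstimulated, then mix them roughly equally with the activated ones just before staining tomorrow. That puts negative and positive populations in every tube, so you can pick the dilution with the best separation. Include a viability dye, since some will die overnight.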